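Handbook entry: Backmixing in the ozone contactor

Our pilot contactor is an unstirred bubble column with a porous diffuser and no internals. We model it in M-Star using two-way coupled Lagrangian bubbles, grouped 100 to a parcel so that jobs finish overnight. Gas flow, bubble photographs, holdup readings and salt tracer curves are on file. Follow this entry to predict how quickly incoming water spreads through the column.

1. Find the third-law coupling exponent, n, and set it to 1. A parcel of N bubbles delivers the force of N^n bubbles. At 0.5, which has been M-Star's default, our parcels deliver a tenth of their force. Since bubbles drive the mixing, expect to lose half the velocity or more, even with correct gas inputs.

2. Only then choose the smallest affordable parcel. Shrinking parcels alone is inadequate, because ten bubbles per parcel at n = 0.5 still costs about a third of the velocity. At n = 1, large parcels tend to understate kLa.

3. Compare time-averaged velocity, holdup and kLa separately with individual tracking, in a smaller column if needed. Weak circulation keeps gas in the water longer, so kLa alone can conceal the error.

4. Look for surface instability and gas fractions above one. Full coupling can overload single cells, particularly in plant-scale models.

5. Validate N and n together against the tracer curves and holdup readings, because even individual tracking can miss swarm effects.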